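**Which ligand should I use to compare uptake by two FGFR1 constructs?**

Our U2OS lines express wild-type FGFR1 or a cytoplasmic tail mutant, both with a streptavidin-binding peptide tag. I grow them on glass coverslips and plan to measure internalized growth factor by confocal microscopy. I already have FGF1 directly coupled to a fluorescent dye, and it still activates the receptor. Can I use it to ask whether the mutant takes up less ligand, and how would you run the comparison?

Yes, go ahead with your FGF1. The occasion to favor FGF2 is a pull-down on streptavidin-agarose, where FGF1 can attach to the beads themselves and be eluted along with receptor-bound ligand. You are imaging cells on glass, so that resin never enters the experiment. Having the tag on the receptor does not create the problem.

A standard uptake assay will do:

1. Seed both lines and the parental cells at similar density. Include coverslips that will receive no ligand, to measure autofluorescence.
2. Starve the cells of serum for a few hours.
3. Chill them and let labeled FGF1 bind on ice. Keep the dose, and any heparin, identical across lines.
4. Rinse away free ligand. Fix one set now to measure initial surface binding.
5. Move the other sets into medium at 37°C for a time course, such as 5, 15 and 30 minutes. Leave one set on ice as time zero.
6. Stop uptake with cold buffer and remove surface ligand with cold high-salt and low-pH washes. Treat the time-zero set the same way to check that stripping works.
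7. Fix the cells and image them with identical settings, avoiding saturated pixels.
8. Measure integrated fluorescence per cell and subtract the matching parental value. Divide the corrected internal signal by the corrected initial surface signal for that line.

Repeat on separate days and compare the time courses, treating each experiment as one replicate.

Pay particular attention to the normalization. A mutant that reaches the surface poorly will take up less FGF1 even if each surface receptor is internalized normally. If initial binding is low but the internalized fraction is unchanged, look at surface expression first. If the fraction itself rises more slowly, you have evidence of impaired uptake.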